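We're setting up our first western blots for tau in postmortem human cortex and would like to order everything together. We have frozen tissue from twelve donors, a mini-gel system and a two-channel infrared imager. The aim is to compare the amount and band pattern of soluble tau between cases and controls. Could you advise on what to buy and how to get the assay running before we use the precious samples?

I'd buy a rabbit total tau antibody that recognizes all six isoforms regardless of phosphorylation, and pair it with mouse AT8 for phospho-tau. Add the mouse monoclonal Tau-5 to confirm fragments, and 3R and 4R antibodies (RD3 and RD4) if isoform balance matters.

Also order cross-adsorbed 800 nm anti-rabbit and 680 nm anti-mouse secondaries, low-fluorescence PVDF, TBS-based blocker, a near-infrared total protein stain, 10% Bis-Tris gels with MOPS, sample and transfer buffers, DTT and a prestained marker. You'll need protease and phosphatase inhibitors, a BCA kit, lambda phosphatase and, most usefully, a recombinant six-isoform tau ladder.

Practice on spare human cortex, ideally one control and one Alzheimer's sample, under your human tissue biosafety rules. Mouse brain works for rehearsing the method, but adults express essentially only 4R tau. Homogenize 50 to 100 mg of gray matter in ten volumes of cold TBS with inhibitors, spin at 100,000 g for an hour at 4°C, and freeze single-use aliquots of supernatant. Without an ultracentrifuge, use 20,000 g for 30 minutes, accepting that small aggregates remain. Keep the pellets for sarkosyl extraction, since much pathological tau ends up there.

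Run 2.5, 5, 10 and 20 µg to find the linear range. Wet transfer at 100 V for an hour with cooling, image total protein for normalization, then block. Start primaries around 1:1,000 overnight at 4°C and secondaries at 1:15,000 for an hour. Include a secondary-only strip to check background.

Expect several bands at roughly 45 to 68 kDa, with smaller fragments and often little AT8 signal in controls. To assign isoforms against the ladder, dephosphorylate an aliquot prepared without phosphatase inhibitors, because phosphorylation slows migration.

Once two pilot runs agree, run the donors on duplicate 15-well gels, interleaving cases and controls and including a pooled reference. Check postmortem intervals before interpreting differences, as degradation and dephosphorylation can both change the pattern.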